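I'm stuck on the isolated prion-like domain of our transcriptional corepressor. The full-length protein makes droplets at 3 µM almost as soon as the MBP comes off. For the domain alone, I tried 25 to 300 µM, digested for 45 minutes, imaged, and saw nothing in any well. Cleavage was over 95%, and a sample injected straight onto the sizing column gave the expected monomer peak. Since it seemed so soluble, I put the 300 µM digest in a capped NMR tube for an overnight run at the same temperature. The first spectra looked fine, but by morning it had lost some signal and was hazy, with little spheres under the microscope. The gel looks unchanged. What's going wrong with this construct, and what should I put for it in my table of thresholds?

Probably nothing is wrong with the construct, and you just imaged too early. Weakly interacting prion-like domains can stay clear for many hours after cleavage, even above saturation, probably because they nucleate slowly. They can run as monomers throughout that lag, so your peak doesn't show lasting solubility. The full-length protein probably has extra contacts that help it condense.

The alternative is slow aggregation, since prion-like domains can also form solid spheres. Use the NMR sample to decide:

- Look for fusion, and dilute an aliquot well below the supernatant concentration. Liquid droplets should dissolve. Persistence suggests gels or aggregates, and strong thioflavin T fluorescence suggests amyloid.
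- Spin another aliquot at the run temperature and measure the domain in the supernatant, using the sizing column or a quantitative gel if MBP remains. If the droplets are reversible and this value has plateaued, it estimates the saturation concentration.
- Repeat the series in sealed wells at constant temperature, imaging at 1, 4, 24 and 48 hours. Seed a duplicate with a trace of the hazy sample, since faster growth would support a nucleation barrier.

For now, enter "threshold not determined; no droplets up to 300 µM at 45 min; spheres at 300 µM overnight (NMR tube)", with buffer and temperature. Don't give ">300 µM" or a fold change, because the threshold may lie within the range that looked clear. Compare apparent thresholds for the domain and full-length protein at the same time, at least 12 hours after adding protease, or later if either is still falling.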